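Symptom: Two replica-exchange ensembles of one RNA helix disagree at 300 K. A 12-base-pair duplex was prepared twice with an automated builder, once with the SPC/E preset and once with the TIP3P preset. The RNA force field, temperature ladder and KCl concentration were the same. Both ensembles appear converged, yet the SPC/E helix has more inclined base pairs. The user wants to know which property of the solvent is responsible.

Such ensembles arise when a preset loads a water model together with its own ion parameters. One menu choice changes two things, and better sampling cannot untangle them. The likely main cause is the potassium supplied with SPC/E, which in a common parameter family makes more major-groove and phosphate contacts at the same molarity.

To check, override the presets and exchange the ion sets, giving four ensembles with matching boxes and ion numbers. Treat the mismatched pairs as diagnostics only.

At 300 K, average inclination without the outer two pairs at either end. Within each water, subtract the value with TIP3P ions from the value with SPC/E ions. The mean of these two differences is the ion effect, and the remainder of the original gap belongs to water. Differences that disagree beyond replicate scatter indicate an interaction.

Next, histogram each cation's distance to its nearest RNA atom and count up to the minima near 3.5 and 6.3 Å. Confirm that binding and inclination both track the ion set, since few systems have been tested this way.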